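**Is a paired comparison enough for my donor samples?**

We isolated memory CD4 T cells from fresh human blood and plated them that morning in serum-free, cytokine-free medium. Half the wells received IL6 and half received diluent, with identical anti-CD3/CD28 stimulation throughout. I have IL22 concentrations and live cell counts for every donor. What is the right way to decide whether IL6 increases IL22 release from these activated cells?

**Best answer**

Most people would start by subtracting each donor's diluent value from the IL6 value, and that is correct here. It can mislead when IL7 is supplied for survival, because IL7 may boost the IL6 response while leaving controls quiet. Your cells went straight from blood into cytokine-free medium, so an IL7 washout would serve no purpose.

Average the technical replicates, take the difference within each donor, and report the mean difference with its confidence interval. Check that live counts are comparable, and describe the result as IL6's effect during CD3/CD28 activation.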